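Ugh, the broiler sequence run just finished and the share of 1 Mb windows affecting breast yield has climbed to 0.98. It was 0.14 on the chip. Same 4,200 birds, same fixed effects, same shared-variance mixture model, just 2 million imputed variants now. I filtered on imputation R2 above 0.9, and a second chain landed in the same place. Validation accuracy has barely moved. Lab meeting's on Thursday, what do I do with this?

Treat 0.98 as a likely artifact of marker density. With 2 million variants on 4,200 birds, almost any window can probably fit noise, so both chains can agree and be wrong. Before Thursday, try these in order.

1. Check the prior. If any included variant activates a window, 2,000 variants at an inclusion probability of 0.002 gives 0.98 automatically. Use explicit window indicators.

2. Rerun with the share fixed at 0.14, since adding markers doesn't add causal loci. Fit about two variants per active window and rescale the variance prior to match. Later, repeat at the chip estimate's credible limits.

3. Thin the imputed variants evenly to chip density and estimate the share from starts of 0.04 and 0.4. Keep the shared variance, as window-specific variances tend to leave the share near its start. A return toward 0.14 implicates density, while staying high suggests imputation or coding problems.

At the meeting, show both shares, the unchanged accuracy and variance explained per window. Give 0.14 as your working estimate, but call it model dependent until simulations on your genotypes recover a known share.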